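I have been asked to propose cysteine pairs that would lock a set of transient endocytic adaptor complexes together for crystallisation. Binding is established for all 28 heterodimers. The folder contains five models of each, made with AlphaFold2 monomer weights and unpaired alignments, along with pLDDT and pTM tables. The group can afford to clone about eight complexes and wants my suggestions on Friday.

A disulfide designed across the wrong interface is wasted cloning, so my real first job is deciding which poses to believe. I could take the most confident, but interface energy tends to separate near-native from wrong models better, probably because wrong ones often hardly make contact. Even interface pLDDT only comes close when picking out very accurate models.

I will remove clashes with Rosetta FastRelax, holding backbone and side chains near their input coordinates with constraint ramping disabled. Then I will get REF15 cross-interface energies from InterfaceAnalyzer and sort the whole pool, most negative first. Anything around −16 Rosetta units or below becomes a design candidate. Interface pLDDT above about 84 earns priority, but a middling value alone will not exclude a model.

Other labs report mixed results, and energy depends on interface size and protocol, so I need to try this on solved adaptor complexes first. It also may not settle which of one pair's models is best. Where passing poses disagree, I will flag that before placing any cysteines.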